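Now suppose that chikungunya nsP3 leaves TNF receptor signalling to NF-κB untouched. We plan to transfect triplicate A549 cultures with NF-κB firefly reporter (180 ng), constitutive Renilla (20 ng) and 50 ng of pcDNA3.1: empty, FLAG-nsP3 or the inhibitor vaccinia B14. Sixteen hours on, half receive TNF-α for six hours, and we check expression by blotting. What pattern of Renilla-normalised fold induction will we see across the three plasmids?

We expect TNF-α to induce the reporter strongly and similarly with empty vector and nsP3, and much less with B14, which inhibits IKKβ. We might wonder whether making a foreign protein could burden the cells enough for nsP3 to look inhibitory too. To do so, it would have to reduce firefly more than Renilla, and more in stimulated than in unstimulated cells. We are using a modest 50 ng of plasmid, and a general fall in expression largely cancels when we divide by Renilla and then by each plasmid's own untreated value. Our prediction therefore stands: nsP3 will match empty vector within replicate scatter, and only B14 will suppress induction.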